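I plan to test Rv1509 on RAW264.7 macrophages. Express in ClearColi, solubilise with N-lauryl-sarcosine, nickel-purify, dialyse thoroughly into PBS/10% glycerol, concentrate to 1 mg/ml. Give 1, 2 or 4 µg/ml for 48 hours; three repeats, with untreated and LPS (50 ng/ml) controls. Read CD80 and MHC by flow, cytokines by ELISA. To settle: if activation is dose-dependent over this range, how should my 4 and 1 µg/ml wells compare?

If I picture a macrophage in the top-dose well, its first experience is a 250-fold dilution of the stock into medium. That brings 0.04% glycerol and a little PBS, which it will barely notice. Over the next hours it encounters the protein and, if responsive, starts secreting TNF and other cytokines, with CD80 and MHC rising over the following day or two.

Could it be injured before I measure it? Sarkosyl damages membranes, but nickel purification and thorough dialysis should remove most of it. Even if 0.1% survived in the concentrated stock, the cell would see roughly 14 µM, about a thousandth of the concentration at which micelles form, with serum albumin binding some of that. The protein itself is at only roughly 0.1 µM, and nothing given suggests it is lethal there. To reverse the dose order, damage would have to remove or disable a large share of the top-dose cells. I think that unlikely, and a viability dye in the flow panel will show it directly.

I also ask what else the cell might sense. ClearColi makes lipid IVA, which is inactive as an agonist at human TLR4 but can stimulate the mouse receptor, and bacterial lipoproteins can also carry over. These would rise with protein dose, so they would preserve the ordering. A mock purification and a protease-digested sample would help establish how much of the response belongs to Rv1509.

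If activation is dose-dependent over this range, I expect the 4 µg/ml wells to show higher CD80 and MHC fluorescence and more of the induced cytokines than the 1 µg/ml wells, with 2 µg/ml in between and untreated cells lowest. The difference need not be fourfold, and surface markers will probably shift less than cytokines.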